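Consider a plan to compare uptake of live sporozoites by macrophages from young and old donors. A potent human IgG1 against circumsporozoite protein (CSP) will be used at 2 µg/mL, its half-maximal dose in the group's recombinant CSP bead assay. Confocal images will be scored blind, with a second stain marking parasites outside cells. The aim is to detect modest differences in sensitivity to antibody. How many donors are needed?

The familiar difficulty of telling attached parasites from engulfed ones is handled by the second stain.

Less conspicuous is the use of a midpoint measured on an extracted component. Wherever nearby structures assist an interaction, a preparation without them understates it. Trimming the sugar chains of one alpha-1-antitrypsin variant, for example, erases the boost that a fucose gives to enzyme binding, probably because the fucose acts through the missing tips.

Here the bead is the pared-down preparation, and the parasite's crowded coat may supply the assistance. A half-maximal dose on beads could saturate parasites, concealing differences in sensitivity however many donors were recruited.

With neutrophils, antibodies requiring about 1 µg/mL on beads can drive substantial sporozoite uptake at 5 ng/mL, far beneath the bead detection limit. Macrophages may behave differently, so this is grounds for a pilot before any power calculation. Using cells from a few donors, test 125, 25, 5, 1, 0.2 and 0.04 ng/mL alongside zero and the planned 2 µg/mL. Keep volume, parasite number and parasite source constant. If low ng/mL doses already match the planned dose, saturation is confirmed. Choose a concentration on the rising part of the live curve, and calculate the sample size from the variation among donors there.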